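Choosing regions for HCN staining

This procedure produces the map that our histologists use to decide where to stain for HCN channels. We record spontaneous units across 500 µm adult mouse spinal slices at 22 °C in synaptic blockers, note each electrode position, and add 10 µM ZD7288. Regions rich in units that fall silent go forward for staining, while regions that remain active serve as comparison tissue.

Allow 90 minutes of ZD7288 before assigning any region.

1. Where possible, voltage-clamp Ih at matching depth, temperature and flow, because the 90-minute default rests on limited evidence.
2. Adjust the exposure to where 1 − I(t)/I(baseline) plateaus near one. Spiking is an unreliable guide because it can persist during incomplete block.
3. Map firing from the final five minutes, normally minutes 85–90. Near-total block can take 70–90 minutes here, so an earlier map could put Ih-dependent regions into the comparison group.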